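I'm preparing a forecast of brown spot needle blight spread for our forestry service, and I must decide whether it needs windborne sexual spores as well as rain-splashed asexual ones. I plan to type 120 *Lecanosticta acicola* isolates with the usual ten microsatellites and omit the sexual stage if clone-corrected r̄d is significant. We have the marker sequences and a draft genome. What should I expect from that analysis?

Expect the full panel to be at risk of steering you toward the asexual forecast. Going by one isolate's assembly, it contains at most eight independent loci, because MD1 contains MD11 and MD6 shares DNA with MD10. Such markers are tightly linked, which violates the test's assumption and probably inflates r̄d. I can't tell you whether the shift will be enough to change your answer, so plan to measure it.

1. Confirm the positions in your draft with blastn, grouping markers that overlap or lie close together.
2. As a first remedy, try MD1, MD6 and the six unpaired markers. Assign genotypes afresh, expecting that some may merge, then clone-correct and run 999 permutations.
3. Do the same with MD11 and MD10 substituted, and compare both runs with all ten.
4. If the verdict changes, omit two unrelated markers from the original ten to help separate redundancy from reduced power.
5. If association remains, try testing within lineages, since pooling them can also produce it.

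Base the forecast on the pruned analysis, and leave sexual spores in if only the full panel rejects random mating.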